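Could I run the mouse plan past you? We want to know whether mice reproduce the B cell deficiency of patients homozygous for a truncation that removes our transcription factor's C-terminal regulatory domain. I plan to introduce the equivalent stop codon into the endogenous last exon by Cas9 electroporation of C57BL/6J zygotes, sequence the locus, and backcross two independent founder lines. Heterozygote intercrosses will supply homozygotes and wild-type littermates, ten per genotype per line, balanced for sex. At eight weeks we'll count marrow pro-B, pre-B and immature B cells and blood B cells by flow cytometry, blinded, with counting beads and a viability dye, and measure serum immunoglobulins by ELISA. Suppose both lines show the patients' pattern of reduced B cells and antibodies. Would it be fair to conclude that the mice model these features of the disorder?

Our first concern is whether the edit makes the same kind of allele that the patients carry. An early stop can trigger nonsense-mediated decay and turn an intended truncation into a null. Here the stop lies in the last exon, with no downstream exon junction, so the message should survive. Using the endogenous locus also preserves normal transcriptional control. The shortened protein might have altered stability, but that could be part of the disease mechanism, and the proposed claim does not depend on resolving it.

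Next we can check the timing. Maternal IgG could mask an antibody deficit in young pups, but with a half-life of roughly a week and about five weeks since weaning, only a few percent should remain. Marrow B cell production is well established by eight weeks. Immunoglobulin levels are still rising then, but littermates share that stage of maturation, as well as their mothers and much of their microbial exposure.

Could something else lower the counts? Percentages can mislead when another population expands, but counting beads give us absolute numbers, and the viability dye excludes dead cells. Founder mosaicism disappears on germline transmission. Each backcross halves the chance of retaining an unlinked off-target mutation, and the same linked accident in two independent lines is unlikely. Ten mice per genotype should resolve a substantial deficit: with rough scatter of 30%, the standard error of the difference is about 13% of the normal count, against 50% for a halving. Species differences in B cell development would matter chiefly if the mice looked normal, whereas we are supposing that they match.

I would go ahead as planned. If both lines show the patients' pattern, I am confident it is fair to conclude that the mice model these B cell and antibody features, with little risk that an artefact explains them. Whether the defect is intrinsic to B cells, or has an identical molecular mechanism in people, is a separate question that your conclusion does not require answering.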